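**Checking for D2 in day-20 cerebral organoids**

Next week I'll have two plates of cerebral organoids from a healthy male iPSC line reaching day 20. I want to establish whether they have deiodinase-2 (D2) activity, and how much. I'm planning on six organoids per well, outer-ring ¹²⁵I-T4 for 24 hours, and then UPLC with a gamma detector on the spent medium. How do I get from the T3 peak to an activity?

What stands out is that your organoids are only 20 days old and you are collecting only medium. With one protocol, male iPSC-derived organoids of that age release no detectable labeled T3 in a day, even though their sonicates produce a few pmol per mg protein per hour. You could have active D2 and no peak at all. Assay sonicates as follows.

1. Purify your tracer on LH-20 on the day of use.
2. Harvest everything at the same age, because activity can almost triple within five days.
3. Wash in cold PBS, then sonicate on ice in 0.1 M PBS containing 1 mM EDTA and 0.25 M sucrose. Measure protein.
4. Use 0.5 µM T4 and 10 nM unlabeled T3. The T3 is there to compete for deiodinase-3 (D3). The mixture works, though that addition has no demonstrated benefit.
5. Start by trying 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm in 200 µL, at 37°C for 1–3 hours. Always run tissue-free blanks.
6. Try stopping with 400 µL cold methanol. Centrifuge, dilute the supernatant with 20 mM ammonium acetate, and inject.
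7. Confirm in a pilot that product accumulates linearly, less than 20% of the T4 is used, and labeled T3 roughly equals labeled iodide. Expect around 1% conversion or less. If T3 barely clears the blank, try 1–2 nM T4, near D2's Km, and pilot again.
8. Calculate 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). At 0.5 µM, your tube holds 100 pmol. The 2 covers label leaving as iodide. Only compare rates obtained at one T4 concentration.

This won't explain an empty medium. Intact cells could be retaining T3, losing it to D3, or hardly making any, and sonication changes both the solution and substrate access. Put your plates into the sonicate assay and report D2 capacity at day 20.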